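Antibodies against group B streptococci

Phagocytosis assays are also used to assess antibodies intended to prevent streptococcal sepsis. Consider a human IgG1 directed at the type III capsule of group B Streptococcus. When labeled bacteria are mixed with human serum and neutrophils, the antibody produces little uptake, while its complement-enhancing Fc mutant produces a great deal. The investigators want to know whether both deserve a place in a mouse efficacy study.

Neither should be dropped until tested with the recipient's complement. A wild-type IgG1 that is weak in human serum may promote uptake in mouse serum and protect mice, so human data can overstate the mutant's lead. Titrate both with human neutrophils in 2.5% serum from the intended strain, which is usually a sufficient starting concentration. Include that serum heated at 56°C for 30 minutes to establish complement dependence, and choose using the mouse curves. The evidence comes from one pneumococcal antibody family, so check by including the parent in the streptococcal protection study.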